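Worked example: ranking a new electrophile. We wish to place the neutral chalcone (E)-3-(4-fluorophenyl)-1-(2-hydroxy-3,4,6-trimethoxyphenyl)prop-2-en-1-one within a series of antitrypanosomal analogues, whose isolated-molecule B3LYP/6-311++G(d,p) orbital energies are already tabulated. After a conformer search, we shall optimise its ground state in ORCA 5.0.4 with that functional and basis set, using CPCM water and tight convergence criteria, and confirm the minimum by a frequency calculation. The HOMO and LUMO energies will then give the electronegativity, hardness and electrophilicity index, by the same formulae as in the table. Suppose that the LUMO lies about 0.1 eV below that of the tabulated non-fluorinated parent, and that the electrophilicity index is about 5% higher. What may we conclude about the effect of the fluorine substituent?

We can conclude nothing yet about fluorine, because the new compound was calculated in continuum water and the tabulated parent as an isolated molecule. Solvation alone can shift orbital energies by roughly 0.1 eV or more, enough to create, hide or reverse the apparent substituent effect. The electrophilicity index inherits that shift.

Might dimethyl sulfoxide, the assay vehicle, have been a better choice? It would barely matter, since the CPCM screening factor, (ε − 1)/ε, is about 0.99 for water and 0.98 for dimethyl sulfoxide.

We should reoptimise the fluorinated chalcone without CPCM, recalculate the parent identically to check that we reproduce the table, and only then rank them.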